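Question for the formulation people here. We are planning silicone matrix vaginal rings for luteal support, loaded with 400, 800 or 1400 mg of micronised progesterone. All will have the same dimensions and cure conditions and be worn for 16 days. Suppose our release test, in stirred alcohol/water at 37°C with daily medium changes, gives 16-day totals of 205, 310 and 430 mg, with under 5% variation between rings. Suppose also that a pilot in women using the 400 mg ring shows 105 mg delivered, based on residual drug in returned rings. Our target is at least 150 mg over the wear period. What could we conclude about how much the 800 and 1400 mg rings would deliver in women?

Look first at how the laboratory totals grow. Doubling the load raises release about 1.5-fold, and multiplying it by 3.5 raises release about 2.1-fold. That is close to the square-root pattern expected when diffusion through silicone controls release. Applying the pilot's ratio of 105 to 205 would then predict about 159 and 220 mg in women.

But stirred alcohol and water remove progesterone readily, so that test mainly measures how fast the silicone can supply it. In the vagina, this poorly soluble drug must also cross a thin aqueous film and enter tissue. All three rings contain undissolved drug, so extra loading cannot push the surface concentration above saturation. If removal from the surface is the slow step, more loading buys little.

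Could something else explain the shortfall? Variation below 5% is far too small, and exhaustion is implausible with 295 mg remaining. Residual assay measures drug lost from the ring, but incomplete extraction would exaggerate delivery. Alcohol might make the silicone itself more permeable, however, and in that case proportional scaling could hold. One loading in women cannot separate that explanation from slow removal.

We can estimate what slow removal would mean by putting the two barriers in series. With square-root kinetics, releasing 105 mg takes about four days in the laboratory, leaving nearly twelve of the sixteen days attributable to the outside barrier. That implies a ceiling near 9 mg daily, or about 142 mg overall. Including the silicone resistance gives roughly 120 mg for the middle ring and 130 mg for the highest loading.

You therefore cannot conclude that either ring reaches 150 mg, and my working forecast is that both fall short. I am confident that simple scaling is unjustified, but only moderately sure of that forecast. Before selecting a loading, measure residual drug after a small 16-day pilot of the 1400 mg ring, where the two explanations differ most.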